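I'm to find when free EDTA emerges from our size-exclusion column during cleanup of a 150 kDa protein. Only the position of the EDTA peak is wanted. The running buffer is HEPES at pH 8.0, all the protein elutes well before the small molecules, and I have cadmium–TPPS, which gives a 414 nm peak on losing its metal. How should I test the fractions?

A pH mismatch could upset the reagent, but the column already runs at the assay's pH.

Some fractions will bring protein into the detection mixture, and sample constituents can hide a signal by acting on its reporter. Proteins bind freed TPPS and red-shift it, which is why a search for cadmium-binding proteins needs 0.1% SDS. My early fractions may well read falsely low.

However, I'm drawing no conclusion from those. Masking requires protein in the same cuvette, and it will have left the column before the free EDTA arrives. It cannot move the peak I want.

I'll use 2 µM TPPS and 6 µM cadmium sulfate in plain 50 mM HEPES at pH 8.0, and report where the late fractions peak at 414 nm.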